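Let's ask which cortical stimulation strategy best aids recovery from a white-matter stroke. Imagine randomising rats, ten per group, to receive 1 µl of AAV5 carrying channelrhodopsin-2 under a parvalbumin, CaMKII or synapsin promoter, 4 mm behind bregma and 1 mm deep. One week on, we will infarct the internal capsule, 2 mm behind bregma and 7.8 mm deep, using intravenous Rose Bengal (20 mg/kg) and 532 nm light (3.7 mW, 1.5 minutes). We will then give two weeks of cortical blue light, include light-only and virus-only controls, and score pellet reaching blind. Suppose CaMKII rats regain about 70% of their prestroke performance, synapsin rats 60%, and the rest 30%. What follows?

A transduced cortical neuron spends its first week beginning to make channelrhodopsin, with any injection inflammation concentrated nearby. The infarct is then made roughly 7 mm away. For the vectors to create unequal lesions, they would have to alter clotting or tissue vulnerability at that distance, although the capsid and volume are the same and the dye and light doses are fixed. Green light can weakly activate channelrhodopsin in passing axons, but expression there is still low, and 90 seconds of such activity is unlikely to alter a lesion set by vessel occlusion. Producing a twofold difference in reaching would require a substantial, systematic bias, and the virus-only animals finishing level with the light-only animals argues against one. Comparable pretreatment deficits and lesion histology would confirm this.

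Over the following weeks, the neuron expresses more opsin and is repeatedly driven by blue light. A pyramidal cell then excites surviving circuits, giving them an opportunity to strengthen, whereas a parvalbumin cell mainly suppresses its neighbours. This assumes that each promoter reaches its intended cells. Short parvalbumin promoters can be weak or imperfectly selective, so that group's failure needs expression staining before being attributed to the cell type. It would not explain away the gains in the other groups.

The supported conclusion is that stimulation which includes excitatory cortical neurons improves reaching after capsular stroke, while light alone, virus alone and this parvalbumin-targeted protocol do not. CaMKII targeting is the sensible choice to pursue, and excitatory recruitment probably explains the synapsin benefit too. The gap between 70% and 60% is too small on its own to establish that CaMKII is superior, or that recruiting interneurons hinders recovery.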